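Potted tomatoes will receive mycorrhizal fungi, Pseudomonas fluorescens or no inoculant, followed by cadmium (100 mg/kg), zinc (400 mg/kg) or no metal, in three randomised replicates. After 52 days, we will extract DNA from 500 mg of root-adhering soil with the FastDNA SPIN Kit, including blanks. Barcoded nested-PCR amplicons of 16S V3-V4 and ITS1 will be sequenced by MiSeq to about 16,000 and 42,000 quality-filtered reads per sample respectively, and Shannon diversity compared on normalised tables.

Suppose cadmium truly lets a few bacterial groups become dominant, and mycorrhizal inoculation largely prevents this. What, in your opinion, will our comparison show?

Shannon diversity responds strongly to evenness, so a takeover by a few groups should be readily visible at 16,000 reads. As a rough illustration, if five taxa take half of a community that previously held 500 equally common taxa, the index falls from about 6.2 to 4.6. Any side effect would have to be substantial to conceal such a change.

The mycorrhizal inoculum brings carrier material and accompanying bacteria as well as fungi. These could raise diversity independently of cadmium, but a small addition to already populated soil is unlikely to dominate after 52 days. The inoculated, metal-free pots would also reveal such an effect.

Cadmium, besides selecting tolerant organisms, leaves dead cells whose DNA can still be extracted. This could soften the decline, but hiding it would require old DNA to outweigh that of the expanding populations after seven weeks of turnover around living roots. Direct interference by the metal is also unlikely, since the roughly 50 µg in each extraction should mostly leave with the soil pellet and washes.

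The extraction and nested-PCR reagents can contribute stray DNA and favour some templates. However, 500 mg of rhizosphere soil holds roughly hundreds of millions of bacteria, far exceeding kit contamination, and the blanks check for it. Amplification bias may alter absolute Shannon values and lose rare taxa, but it applies across treatments and is unlikely to make a strongly dominated community look even.

The comparison should therefore show lower bacterial Shannon diversity with cadmium in uninoculated pots, while mycorrhizal pots given cadmium remain close to their metal-free counterparts. The relevant test is the metal-by-inoculant interaction, supported by abundance tables showing a few groups expanding mainly without mycorrhiza. The supposition does not determine the results for zinc, Pseudomonas or fungal ITS1 diversity.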